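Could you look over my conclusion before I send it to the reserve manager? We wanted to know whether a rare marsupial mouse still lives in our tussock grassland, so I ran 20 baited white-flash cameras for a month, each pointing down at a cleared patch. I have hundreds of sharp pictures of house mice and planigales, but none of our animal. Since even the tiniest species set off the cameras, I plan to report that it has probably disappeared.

Species sharing the same ground can differ enormously in how often they visit a camera. Your pictures show working equipment, but a resident target might rarely approach it.

Hold the conclusion until you have run this setup where your species is known to live. Divide its independent visits by working camera-nights to get p, then report P = 1 − (1 − p)^600, your chance of detecting a similar population. If P is low, call the survey inconclusive. Experience with cameras is mixed, so test box traps at that occupied site too, and resurvey with whichever does better.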